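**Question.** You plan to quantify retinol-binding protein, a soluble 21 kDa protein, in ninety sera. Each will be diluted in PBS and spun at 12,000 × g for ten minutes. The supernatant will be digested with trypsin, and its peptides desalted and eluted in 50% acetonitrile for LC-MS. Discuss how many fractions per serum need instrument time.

**Model answer.** A spin precedes the measurement, so results would run low if target sedimented with the waste. Clearing a detergent-free worm homogenate, for example, removes membrane-bound proteins and can mimic reduced abundance. Small serum proteins suffer a comparable loss when salt is present during acetonitrile depletion, which is why that method uses water and 60% solvent.

That loss requires intact proteins to meet the solvent before the spin. Here the spin is wholly aqueous, and acetonitrile touches only peptides afterwards. Soluble serum proteins stay dissolved in PBS and do not sediment appreciably at this force. One fraction per serum is therefore enough. Keep the PBS and schedule ninety supernatant digests, with the usual blanks, calibrators and quality controls.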